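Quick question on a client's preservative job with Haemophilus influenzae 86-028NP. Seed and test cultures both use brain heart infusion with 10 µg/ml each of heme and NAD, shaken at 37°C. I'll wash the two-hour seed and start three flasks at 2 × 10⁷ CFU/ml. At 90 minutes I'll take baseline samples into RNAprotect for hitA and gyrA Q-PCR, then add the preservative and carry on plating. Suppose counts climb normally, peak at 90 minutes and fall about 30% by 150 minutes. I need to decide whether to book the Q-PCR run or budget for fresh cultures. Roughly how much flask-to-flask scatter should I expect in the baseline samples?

A peak at 90 minutes sounds early, so I want to know whether these flasks could already be stalling when I sample. With a doubling time of 30 to 40 minutes, 2 × 10⁷ CFU/ml becomes roughly 1 to 1.6 × 10⁸, somewhat less if washing causes a lag. That is about tenfold below what supplemented brain heart infusion supports. The peak also coincides with adding the preservative, which readily explains the subsequent 30% fall. By then my baseline RNA is already stabilised.

Could something run out sooner? Heme and NAD are each about 15 µM, which gives tens of millions of molecules per cell at sampling, far beyond requirements. Oxygen demand at this density is modest for a shaken flask. Since hitA responds to iron, a shift in supply could amplify small differences between flasks, but seed and test media match, and nothing here imposes starvation. Any brief response to washing has had two or three generations and many mRNA half-lives to fade.

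That leaves ordinary handling variation. A millilitre provides around 10⁸ cells, ample for two transcripts, and normalising to gyrA should cancel most differences in RNA yield. Replicate wells usually differ by 0.1 to 0.2 cycles, with extraction, reverse transcription and culture adding a little more. Three flasks from one seed should agree closely, although they will describe scatter within this run only.

I'll book the Q-PCR run, with no budget for fresh cultures. I expect a flask-to-flask standard deviation of about 0.3 cycles in hitA normalised to gyrA, or roughly 20 to 25% in relative expression. That figure is an estimate, but I'm confident the later decline gives me no reason to distrust the baseline samples.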